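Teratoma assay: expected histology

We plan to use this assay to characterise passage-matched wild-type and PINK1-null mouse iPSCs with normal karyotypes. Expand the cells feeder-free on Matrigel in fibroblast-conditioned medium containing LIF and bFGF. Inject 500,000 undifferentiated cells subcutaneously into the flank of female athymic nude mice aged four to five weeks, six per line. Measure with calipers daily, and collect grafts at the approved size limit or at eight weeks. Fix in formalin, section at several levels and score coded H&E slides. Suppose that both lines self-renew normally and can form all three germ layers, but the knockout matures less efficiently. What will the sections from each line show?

First we ask whether the dose could decide the outcome. Near the engraftment threshold, a few cells might differentiate or die without forming a mass. But 500,000 mouse iPSCs is ordinarily ample in nude mice, and both lines self-renew normally and get the same dose. We would need far fewer surviving cells for that threshold to separate them.

Then we consider timing. If knockout grafts reach the size limit sooner, they could look immature partly because they are younger. That would take a sizeable gap in collection dates, which our daily measurements will reveal, and it would tend to exaggerate the real defect. We can compare grafts of similar age if necessary.

So we expect teratomas from both lines, probably within roughly three to six weeks, each containing all three germ layers. Wild-type sections should show more well-formed tissue, such as keratinising epithelium, neural tissue, cartilage, muscle and gut-like or ciliated epithelium, alongside some immature areas. Knockout sections should show a larger share of primitive neuroepithelium, loose mesenchyme and poorly formed glands, with fewer mature structures. Both should pass as pluripotent, and we will see the difference in the proportion of mature tissue, with some overlap between grafts.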